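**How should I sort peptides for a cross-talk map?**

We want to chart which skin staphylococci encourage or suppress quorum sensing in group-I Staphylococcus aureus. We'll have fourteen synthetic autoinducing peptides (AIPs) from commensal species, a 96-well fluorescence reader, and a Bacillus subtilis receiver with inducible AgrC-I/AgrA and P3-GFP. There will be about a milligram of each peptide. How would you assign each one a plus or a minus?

**Best answer**

Your map describes one species, but the measurements will come from its receptor working inside another. A response belongs to the receptor and its host cell together, so moving the receptor can change how strongly it answers, and sometimes which way.

In this receiver most compounds keep their direction, but the known exceptions are natural AIPs and close analogues, just the class you're mapping. AIP-III inhibits group-I S. aureus, yet alone it gives roughly 70% of the cognate response in Bacillus. Nobody knows why. If any of your fourteen behave similarly, you could draw a suppressor as a helper.

A rise in this receiver therefore doesn't establish native activation, and its size needn't transfer either. I'd work as follows.

Start with uninduced, induced vehicle and saturating AIP-I wells. Basal AgrA activity can squeeze the gap between the last two to about twofold. If background is high, check an AgrA-only strain and titrate the inducer.

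Run each peptide alone, with AIP-II and AIP-III as known inhibitors. Using blank-corrected fluorescence per OD600, calculate (sample − vehicle)/(AIP-I − vehicle), and keep negative values.

Next, run all fourteen against AIP-I, including those that looked positive. One that raises the signal alone but lowers it in competition is a partial agonist here and may be an inhibitor natively. Confirm each sign in an S. aureus reporter before putting it on the map.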